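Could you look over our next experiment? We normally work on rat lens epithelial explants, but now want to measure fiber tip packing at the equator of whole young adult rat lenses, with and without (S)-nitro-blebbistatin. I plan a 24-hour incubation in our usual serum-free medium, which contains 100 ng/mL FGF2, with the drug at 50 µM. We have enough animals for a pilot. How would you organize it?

Spend the pilot on finding a much lower FGF2 dose. Your medium is designed to drive differentiation, whereas whole mouse lenses stay near normal for a day on about 1 ng/mL. In mice, as little as 5–25 ng/mL compacts the tips and further reduces protrusions, altering the very thing you plan to measure. That guidance is largely qualitative and is not established for rats, so test it as follows.

1. Culture lenses for 24 hours with vehicle and 0, 0.5, 1 or 5 ng/mL FGF2. Fix additional lenses directly from the eye.
2. Stain all of them with phalloidin and Hoechst, and register the images at the fulcrum.
3. Pick the dose that best reproduces the fresh pattern in each zone. Stress fibers and spikes among the youngest tips suggest a shortage. Compressed tips and lost posterior lamellipodia suggest an excess.
4. Titrate the drug in that medium, including 40 µM and lower. Mouse fibers respond at 40 µM but look abnormal at your proposed 50 µM.

Keep the high FGF2 dose for your explant work.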